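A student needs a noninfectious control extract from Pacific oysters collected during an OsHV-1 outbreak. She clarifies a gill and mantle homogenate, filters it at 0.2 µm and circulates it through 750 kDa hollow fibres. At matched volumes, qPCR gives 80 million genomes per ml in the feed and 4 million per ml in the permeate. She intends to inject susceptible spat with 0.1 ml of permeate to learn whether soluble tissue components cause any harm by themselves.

**1. What dose would the spat receive, and what should she expect?**

Dose is concentration times injection volume, giving 400,000 genomes each. The log reduction is log10(80/4), or 1.3. A twentieth of a heavy dose can still saturate mortality, so her control may be as lethal as the feed. She could then wrongly blame soluble components.

**2. Virions exceed the nominal pore size, so must the signal be free DNA?**

No. Pores vary, and intact particles can cross. She should stain the permeate with SYBR Gold on a 0.02 µm filter. Finding roughly as many particles as genomes argues against free DNA, though phages make counts inconclusive alone.

**3. How should she choose a membrane?**

She should choose by whether its permeate causes disease. Starting at 500 kDa, she should restore fractions to the original volume with virus-free seawater, repeat qPCR and compare survival after injecting permeate, retentate, feed or seawater. Persistent infectivity calls for refiltration or 300 kDa. Support for 500 kDa is thin, especially with undepleted homogenate, and survival shows only that this assay detected no lethal dose.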